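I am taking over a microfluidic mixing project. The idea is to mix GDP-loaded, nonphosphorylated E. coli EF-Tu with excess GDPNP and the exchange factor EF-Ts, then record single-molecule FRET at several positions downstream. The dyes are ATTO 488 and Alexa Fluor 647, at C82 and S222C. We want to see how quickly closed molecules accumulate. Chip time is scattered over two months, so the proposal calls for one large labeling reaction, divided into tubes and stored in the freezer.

The whole time course depends on what enters the chip. This labeled protein can acquire a population at FRET efficiencies of roughly 0.9 to 1 after freezing and thawing, even when flash-frozen in 25% glycerol. Support for that goes no further than anecdote, but I could easily read such molecules as having closed before my first observation point. Because the effect is erratic, I cannot subtract one fixed baseline from every run.

First, I will arrange to label just before each booking and never freeze that material. Nobody has established whether storage time or glycerol contributes, and fresh protein helps in any of those cases.

Second, I will incubate 0.5 to 1 μM protein with 10 mM GDP for two hours at 37°C. There are informal signs that measuring right after GDP addition gives a higher closed-to-open ratio, so I will confirm that a longer wait changes nothing. This does not replace the storage check.

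Third, I will record a reference in the chip, with 50 to 100 pM protein in 1 mM GDP at the detection point and no exchange reaction. Repeat histograms should be dominated by the open state and lack a distinct population above about 0.9. Looking only after mixing would be ambiguous, since GDPNP encourages real closing.

Fourth, if labeling that often proves too expensive, I will split a batch that I have measured fresh. I will compare the fraction above about 0.9 in several thawed tubes and in equally old unfrozen portions, with and without glycerol. An increase confined to thawed tubes means that I stop freezing. An increase in unfrozen portions too means shorter storage, or a different buffer if only those with glycerol change. Repeated agreement lets me keep frozen backups.

Finally, each thawed tube gets its own GDP run. If it matches my reference, I will start mixing. If the high-FRET fraction is up, I will label new protein.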